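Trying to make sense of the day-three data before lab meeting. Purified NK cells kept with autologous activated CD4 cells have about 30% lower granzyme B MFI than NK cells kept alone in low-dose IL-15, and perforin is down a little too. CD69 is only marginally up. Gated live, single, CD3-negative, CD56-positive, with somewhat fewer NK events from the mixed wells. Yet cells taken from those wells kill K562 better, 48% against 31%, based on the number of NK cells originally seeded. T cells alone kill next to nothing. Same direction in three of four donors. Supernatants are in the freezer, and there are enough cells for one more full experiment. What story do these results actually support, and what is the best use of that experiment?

Your data support a preliminary claim that cocultures kill better per NK cell seeded, but your gate may be distorting the phenotype. NK cells can acquire CD3 from activated T cells and stain dimly for CD4. A CD3-negative gate then discards real NK cells, probably those activated by contact, which could explain both the fewer events and the weak CD69.

Before lab meeting, regate live CD56-positive singlets, including blasts, and compare CD69 and granzyme B with and without CD3 exclusion. This is provisional because some T cells express CD56. Also compare CD56-bright and CD56-dim cells, since a subset shift could lower the MFI.

My best bet for the killing is that CD4-derived IL-2 improves NK function or numbers. The granzyme B fall may be real, since staining measures what remains in store and can drop while killing improves. CD69 may also have peaked earlier. With three of four donors, no mechanism is established.

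Another gap is how many live NK cells entered the killing assay. Fewer events may partly reflect dilution by T cells, whereas a true loss would mean you are underestimating killing per cell. T cells were also carried into the assay, and if only the NK-alone wells received IL-15, you are comparing two kinds of stimulation.

I'd use the experiment to ask whether the advantage survives at equal NK numbers. Check NK purity, label with 5 µM CFSE for 10 to 15 minutes at room temperature, then quench and wash before mixing. With the same IL-15 throughout, compare NK cells alone, NK cells with IL-2 at about 50 IU/mL, coculture with isotype control, and coculture with neutralising anti-IL-2 at about 10 µg/mL. On day three, count with beads and sort live CFSE-positive singlets from every arm regardless of CD3 or CD4, since negative selection could remove NK cells carrying them. Recount and test against K562 at 5:1, 2.5:1 and 1.25:1 for four hours. Measure CD69, CD107a and granzyme B with and without targets, keeping antibodies and target dyes out of the FITC channel. If cells are tight, drop ratios before donors.

An advantage that persists means better killing per cell, and IL-2 is implicated if blockade removes it, though added IL-2 may not mimic delivery at cell contacts. If the advantage disappears after sorting, NK numbers or T cell help during the assay are likelier.

Test a supernatant aliquot for IL-2 and granzyme B first, remembering that IL-2 gets consumed and CD4 cells can also release granzyme B. For the slide, I'd write, "CD4 coculture increased K562 killing in three of four donors. NK phenotype awaits a gating check."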